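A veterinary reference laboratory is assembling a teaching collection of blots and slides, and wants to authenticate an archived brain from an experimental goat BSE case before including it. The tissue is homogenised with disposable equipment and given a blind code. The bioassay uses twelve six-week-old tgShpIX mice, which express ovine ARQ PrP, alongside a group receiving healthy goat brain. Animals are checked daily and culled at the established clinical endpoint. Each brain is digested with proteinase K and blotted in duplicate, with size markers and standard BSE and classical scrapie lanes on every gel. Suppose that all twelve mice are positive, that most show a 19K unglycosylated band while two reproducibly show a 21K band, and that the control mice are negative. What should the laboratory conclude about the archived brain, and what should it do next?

Transmission to all twelve mice, with negative controls, shows that the brain contains infectious prions, and the predominant 19K band fits BSE. The two 21K brains are harder to explain. Gel variation is unlikely, given reproducible duplicates and standards on every gel. Disposable equipment and the negative control group argue against contamination during the bioassay or spontaneous disease, although neither excludes something that happened to the tissue before archiving.

The tempting reading is that the goat carried classical scrapie as well as BSE. A minor scrapie component could indeed prevail in a few recipients. However, that inference requires pure goat BSE always to retain its 19K pattern in tgShpIX mice, and nothing in this experiment establishes that it does. The BSE lane shows how a reference sample migrates, while the healthy brain group shows what happens without prions. Neither shows what these mice make of authentic BSE. Prions can shift conformation in a new host, even one with a closely matched PrP sequence, so there is a real risk that the 21K form arose or was selected in the mice. How often that would happen is uncertain. Further passage of those two brains might characterise the agent, but would not reveal where it originated.

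The laboratory should therefore record the brain as consistent with BSE, with an unexplained 21K pattern in two recipients, and should not declare it mixed or mislabelled. The next step is a discriminatory blot of the original goat tissue, using a core antibody and an N-terminal antibody such as P4 beside the existing standards. A 19K band with BSE-like glycosylation and weak P4 binding would justify including it for teaching, without claiming to exclude trace scrapie. If a scrapie-like signal appears in the goat tissue itself, the specimen should be withheld.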